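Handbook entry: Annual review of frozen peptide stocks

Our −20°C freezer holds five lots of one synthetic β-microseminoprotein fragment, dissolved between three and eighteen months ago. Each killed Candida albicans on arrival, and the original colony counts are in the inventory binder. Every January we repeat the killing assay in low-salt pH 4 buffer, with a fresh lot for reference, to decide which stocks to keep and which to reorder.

1. Test every lot at 25 µM, both alone and premixed with 25 µM EDTA. This pairing matters most, because stored peptide can appear dead until a chelator is added. The probable cause is bound trace calcium, which calcium-free buffer does not remove.
2. Prepare shared buffer-only and EDTA-only controls, since EDTA can itself inhibit yeast. Include fresh peptide with EDTA to confirm that the assay works.
3. Use replicate tubes of about 10,000 cells, matched in volume and at pH 4, so that counts are comparable. Incubate for four hours at 37°C, then plate.
4. Calculate percent killing as 100 × (1 − treated colonies / control colonies). Compare peptide alone with buffer, and peptide plus EDTA with EDTA alone, to account for chelator toxicity.
5. Set the pass mark from the fresh lot. Keep stocks that pass either way, labeling any that need EDTA so the next user adds it.
6. Retest failures with 50 µM EDTA and a matching control. Discard only after repeated failure while the reference kills and EDTA alone does not.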